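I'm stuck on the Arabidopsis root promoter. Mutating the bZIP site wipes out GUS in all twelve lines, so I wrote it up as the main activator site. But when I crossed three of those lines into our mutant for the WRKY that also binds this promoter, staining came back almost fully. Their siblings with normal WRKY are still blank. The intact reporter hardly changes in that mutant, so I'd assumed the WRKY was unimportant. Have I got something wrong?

Your data look sound, but the interpretation needs revising. The likeliest explanation is that the WRKY represses the promoter and the factor at the bZIP site counteracts it. With the site intact, the WRKY is already neutralised, so removing it changes little. Without the site, the WRKY shuts the promoter off. Since staining returns when both are gone, something else supplies much of the activation.

The best test is to mutate the WRKY's W-boxes in the bZIP-site mutant reporter and score ten or so independent lines in wild-type plants, alongside both single mutants and the intact promoter. Restored staining would support direct repression. If they stay blank, the WRKY probably acts indirectly or through a site you missed.

Check also whether your mutation accidentally created a W-box, which would give the same results. Read both strands across the junctions today, and if in doubt, make a different substitution.

Blank siblings make line effects unlikely, though a second WRKY allele or complementation would exclude a linked mutation. Measure all four combinations by fluorometric MUG assay, matched for transgene dosage, because saturated staining can make partial rescue look complete. WRKY ChIP-qPCR with transgene-specific primers could then show whether the bZIP site blocks WRKY binding or just its effect.

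For now, write that the site is required for expression when the WRKY is present.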